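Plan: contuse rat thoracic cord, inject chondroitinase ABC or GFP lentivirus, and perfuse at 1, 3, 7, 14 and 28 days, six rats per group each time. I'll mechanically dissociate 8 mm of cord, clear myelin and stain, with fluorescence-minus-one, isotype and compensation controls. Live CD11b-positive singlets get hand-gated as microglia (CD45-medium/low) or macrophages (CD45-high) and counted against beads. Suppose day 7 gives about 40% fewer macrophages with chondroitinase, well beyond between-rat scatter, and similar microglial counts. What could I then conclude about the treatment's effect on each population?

The main concern is gate assignment. Activated microglia raise CD45, so some can enter the macrophage gate, and staining controls cannot establish lineage. If chondroitinase merely lowered their CD45, however, cells leaving that gate should reappear among the microglia. At day 7 after contusion both populations should be substantial, so transferring 40% of the macrophage gate should noticeably raise the microglial count. Hiding that transfer would require microglia to greatly outnumber macrophages, or a coincidental microglial loss. Similar bead-based counts make misassignment an unlikely main explanation.

Chondroitinase could also alter cell release by digesting matrix, and beads do not correct for extraction losses. However, looser matrix would more plausibly improve recovery, and a general yield difference should affect microglia too. A selective 40% loss is unlikely to arise this way.

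The supported conclusion is that chondroitinase, relative to GFP vector, reduces CD45-high macrophage numbers in the injured segment at day 7 by about 40%, with no detectable change in microglial numbers. The populations remain defined by their markers. The counts do not distinguish reduced recruitment from altered survival or clearance, nor show that microglial activation is unchanged. The other time points will indicate whether accumulation is reduced or delayed.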